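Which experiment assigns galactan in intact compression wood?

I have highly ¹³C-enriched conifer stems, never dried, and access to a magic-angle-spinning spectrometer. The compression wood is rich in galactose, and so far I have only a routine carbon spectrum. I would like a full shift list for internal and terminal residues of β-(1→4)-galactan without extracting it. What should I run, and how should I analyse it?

Best answer: Run short-mixing CP-PDSD (cross-polarisation proton-driven spin diffusion), and subtract opposite-wood slices at the galactose C4 positions.

You may see direct-polarisation INADEQUATE recommended, because galactan moves freely in primary walls. In compression wood it is much less mobile and more disordered, however fresh the sample. Selecting for motion helps little, and the broad lines merge with cellulose. Even CP INADEQUATE recovers only pieces. Spin diffusion lets you read the entire residue from its most distinctive carbon.

First, check your material, since this advice rests on severe compression wood from young plants of a single pine species. Compare a 1D CP spectrum with direct-polarisation spectra at 2 s and 20 s delays. If the short delay favours sharp galactan lines, direct-polarisation INADEQUATE is still suitable. If the sugar region remains broad, proceed as follows.

1. Pack compression wood and, separately, galactan-poor wood from the opposite side of the stem.
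2. Collect the same 2D CP-PDSD on both, using 30 ms mixing, a 1 ms ramped contact and 2 s recycling. Room temperature, 600 MHz, 12 kHz spinning and roughly 7 ms of indirect acquisition are suitable. Avoid long mixing such as 400 ms, which adds cross peaks to nearby polymers.
3. Apply 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect dimension of each.
4. Slice both at 78.5 ppm (4-linked C4) and 69.5 ppm (terminal C4).
5. For each pair, take difference = compression − k × opposite. Matching the 89 ppm cellulose peak gives a first k. Try values around it, and believe only peaks that hold their positions.
6. Read off the shifts, checking that each difference accounts for a whole galactose residue. Backbone C1 lies near 105 ppm, C2, C3 and C5 at 72–76 ppm, and C6 near 62 ppm. Expect broad peaks.

Finally, confirm galactan enrichment on separate material by immunolabelling, sugar analysis or solution HSQC. Don't integrate the differences to get galactan content, because opposite wood has a little galactan and its other polymers differ too.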